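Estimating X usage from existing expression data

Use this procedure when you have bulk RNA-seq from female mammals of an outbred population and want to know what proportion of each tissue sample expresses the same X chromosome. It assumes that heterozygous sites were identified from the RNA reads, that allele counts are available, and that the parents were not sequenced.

Most people would fit the X-linked ratio and call it a cell fraction. However, even tight, bias-filtered estimates can reflect imbalance that extends to autosomes.

1. Select the two autosomes closest to the X in length, so that the fits are comparable.
2. Analyze them exactly like the X in every sample, folding reference fractions as max(r, 1 − r), because different settings would spoil the comparison.
3. Reject samples with either autosomal fit at or above 0.60, since keeping them overstates skew.
4. Confirm that typical samples fall below this limit, because it is empirical.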